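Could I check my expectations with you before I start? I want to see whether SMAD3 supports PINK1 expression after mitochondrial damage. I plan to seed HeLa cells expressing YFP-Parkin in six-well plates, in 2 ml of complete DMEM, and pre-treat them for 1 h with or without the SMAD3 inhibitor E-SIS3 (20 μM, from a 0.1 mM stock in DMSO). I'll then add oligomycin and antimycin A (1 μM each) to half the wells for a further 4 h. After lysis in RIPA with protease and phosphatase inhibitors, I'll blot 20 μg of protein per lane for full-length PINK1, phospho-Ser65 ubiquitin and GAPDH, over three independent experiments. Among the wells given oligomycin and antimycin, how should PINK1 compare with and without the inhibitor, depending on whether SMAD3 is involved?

Let's begin with what goes into each well. Reaching 20 μM from a 0.1 mM stock is only a fivefold dilution, so we need 400 μl of stock in a final 2 ml. That is 20% DMSO, roughly 2.8 M, whereas HeLa cells usually tolerate about 0.1 to 0.5%.

Now we compare timescales. PINK1 needs hours of continuing translation to accumulate. That much DMSO causes osmotic shock within minutes, disrupts membranes and suppresses protein synthesis, and our exposure lasts five hours. We should expect extensive rounding, detachment and death. Loading 20 μg cannot correct for this, and a matched vehicle would only give us two sets of injured cells.

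Could E-SIS3 itself reduce viability? It could, but it would have to disable a sizeable share of the cells within five hours. That is much less likely than solvent injury, and we can check it once the solvent is fixed.

As written, then, PINK1 and phospho-Ser65 ubiquitin will probably be much lower in the inhibitor wells whether or not SMAD3 is involved. Check whether the stock really is 0.1 mM. If so, we should make a 20 mM stock and add 2 μl per well, giving 0.1% DMSO, matched in the controls. With cells confirmed viable, we would then expect less damage-induced PINK1, and probably less phospho-ubiquitin, if SMAD3 supports its expression, and similar levels if it does not.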